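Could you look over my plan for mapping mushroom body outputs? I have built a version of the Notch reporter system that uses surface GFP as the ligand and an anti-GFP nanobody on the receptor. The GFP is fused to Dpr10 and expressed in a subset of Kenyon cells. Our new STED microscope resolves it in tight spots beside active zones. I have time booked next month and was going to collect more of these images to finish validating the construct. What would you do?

Spend that time testing whether your ligand labels cells it should not. Dpr10 and neurexin fusions can be presynaptically enriched and still mark non-partners, most likely through residual ligand outside synapses. Sharper images cannot tell you whether that residue activates the receptor.

Build two alternatives, with GFP following neuronal synaptobrevin's transmembrane segment or at syndecan's amino terminus. Give the receptor neuroligin's intracellular domain.

Next, drive each of the three ligands in a single olfactory receptor neuron class. Limit the receptor to projection neurons spanning many glomeruli, and use a membrane reporter distinguishable from GFP. Count labeled uniglomerular cells whose dendrites lie outside the donor glomerulus, keeping multiglomerular cells apart. Discard any construct that exceeds driverless background. Confirm that expected partners appear, stain for receptor if they do not, and recount whenever you change dose.

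Experience varies between labs, and CD19 behavior may not predict your design, so also check known non-partners in the mushroom body. Compare the surviving ligands there, report detection per hemisphere, and verify new connections by electron microscopy or paired recordings.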